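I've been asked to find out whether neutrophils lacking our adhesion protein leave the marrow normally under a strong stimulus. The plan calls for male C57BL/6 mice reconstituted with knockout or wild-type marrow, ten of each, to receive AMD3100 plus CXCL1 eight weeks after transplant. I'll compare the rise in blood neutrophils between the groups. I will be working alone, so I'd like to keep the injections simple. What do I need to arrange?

Above all, I must put a gap between the drugs. I'll give AMD3100 at 5 mg/kg intraperitoneally, set a timer for 20 minutes, and only then give CXCL1 at 40 µg/kg intravenously. Doing both at once would be easier, but that rapidly kills chimeras like these, even the wild-type controls, and I would lose the mice and two months with them. With the gap, mice show no visible ill effects.

I can't say whether the delay is what spares them or whether the way the drugs go in matters more. If I keep both the interval and the routes, I don't have to settle that. Twenty minutes may not be the optimum, but it is usable, and I'll write it into the protocol in case someone covers for me.

Do I really need two drugs? I can expect about an eightfold increase in wild types with just CXCL1, and getting on for twice that with the spaced pair. For simple mobilization I could use KRH3955 alone, 2.5 mg/kg intravenously, without any promise that it is kinder or works better. My question is about release when both pathways are pushed, so I'll keep the pair.

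Other groups' findings are inconsistent, so I want to see this tolerated in our own animals. I'll request a few spare chimeras and divide them among vehicle, AMD3100, CXCL1 and the spaced pair, all by the planned routes. I'll get the humane endpoints approved and stay beside the cages throughout. Bleeds will come before dosing and at 1, 2 and 3 hours.

Illness, or neutrophil counts that don't clear both single drugs, will send me back to adjust the dosing or pilot KRH3955. Healthy mice with higher counts will mean that I run all twenty with the timer.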